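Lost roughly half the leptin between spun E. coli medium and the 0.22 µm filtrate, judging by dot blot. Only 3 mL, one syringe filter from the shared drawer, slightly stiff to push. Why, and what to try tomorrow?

Most likely the leptin stuck to the membrane. A small volume of dilute protein can lose a large share to one filter, especially if the one from the drawer was nylon or mixed cellulose ester. The next possibility is that some leptin was in aggregates or attached to debris and got sieved out. Leptin aggregates readily, and the stiffness would fit that, although leftover cells also clog filters. Finally, a 25 or 33 mm filter can hold back a few hundred microlitres, but that lowers the volume you recover rather than the signal per dot.

Tomorrow, spin the medium again at 16,000 g or more for 15 minutes, take the supernatant without touching the pellet, and pass it through a 13 mm low-binding PVDF or PES filter into a low-binding tube. If your downstream use allows, rinse the filter first with 0.1% BSA in buffer, or add 0.01 to 0.05% Tween 20 to the sample. Push gently and follow with a little air to recover the remainder.

To find the cause in the same experiment, keep samples from before and after the hard spin, the resuspended pellet, and the first and last 0.5 mL of filtrate. If the spin alone removes the signal, the missing leptin was particulate, and your original supernatant overstated the soluble yield. If the first filtrate is weak and the last recovers, it is adsorption, with the membrane gradually saturating. Blot twofold dilutions of everything on one membrane, since a single dot can easily be out by twofold, and match any additives across samples because Tween reduces binding to nitrocellulose.

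If it proves particulate, process the medium fresh, avoid foaming, and try expressing at a lower temperature. Check that the pH hasn't drifted down towards leptin's pI, around 6, where it is least soluble. If filters keep taking it and you don't need sterility, just spin twice and skip filtration.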